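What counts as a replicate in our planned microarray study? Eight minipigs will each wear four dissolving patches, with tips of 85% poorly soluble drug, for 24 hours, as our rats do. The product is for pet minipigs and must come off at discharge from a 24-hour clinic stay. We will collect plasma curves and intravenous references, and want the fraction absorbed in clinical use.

Before counting anything, I checked the duration you share with the rats, since a fast system's timetable can make a slow one look incapable. Aged rat brain slices, for instance, seem poor at weakening their synapses unless given extra hours after cutting.

Tips like yours can take days to dissolve in living minipigs, so a day's wear may leave almost no depot. That misleads when the result is read as what the patch could eventually deliver. Your product, however, must come off at 24 hours in this very species. A tiny dose would be the correct answer.

Keep the schedule, without longer-wear groups. The animal is the replicate, since its four patches feed one circulation. For each pig, divide the area under the patch plasma curve per loaded dose by the intravenous area per dose, and report all eight values as absorption from 24-hour wear.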